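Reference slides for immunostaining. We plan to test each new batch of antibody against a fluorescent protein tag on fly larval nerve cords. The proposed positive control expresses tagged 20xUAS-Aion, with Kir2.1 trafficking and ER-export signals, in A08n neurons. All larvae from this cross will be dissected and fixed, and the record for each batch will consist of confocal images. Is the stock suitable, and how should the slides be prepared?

The stock is suitable. This construct causes trouble in behavioral work, where 20xUAS expression in A08n weakens the larva's response to nociceptor stimulation before any activating light. That is why silencing experiments start with 5xUAS. These larvae supply only fixed tissue containing the tag, so their behavior has no bearing on the result. Follow the ordinary staining procedure.

1. **Set up the cross at 25 °C on standard food.** The antibody recognizes the tag whether or not the channel can function, so retinal is unnecessary.
2. **Collect third-instar larvae, along with the usual tag-free negative control.** Animals of similar age give nerve cords that are easy to compare.
3. **Dissect in cold phosphate-buffered saline.** Keep the nerve cord intact so that cell bodies and projections are easy to locate.
4. **Fix in 4% formaldehyde for about 20 minutes at room temperature.** Hold the time constant between batches, because fixation affects antibody binding. Handle the fixative in a fume hood.
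5. **Wash three times in buffer with 0.3% Triton X-100, then block in 5% normal serum.** The detergent lets antibodies enter, and the serum reduces background.
6. **Incubate with primary antibody overnight at 4 °C.** Stain separate samples with the old and new batches at the same concentration, so that the batch is the only variable.
7. **Wash, add secondary antibody, wash again and mount.** Choose a dye spectrally distinct from the tag, so that the tag's own fluorescence is not counted as staining.
8. **Image every slide with identical settings.** Avoid saturation, which would hide differences in brightness.

Accept the new batch if it labels the expected cells as clearly as the old one and leaves the negative control clean. Keep the 20xUAS stock as the reference.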